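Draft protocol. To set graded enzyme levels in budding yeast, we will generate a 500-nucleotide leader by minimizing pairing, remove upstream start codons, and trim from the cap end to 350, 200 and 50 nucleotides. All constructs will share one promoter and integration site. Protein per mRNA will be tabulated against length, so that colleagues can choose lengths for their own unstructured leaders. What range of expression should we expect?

Comments. Position effects would ordinarily be the first concern, but the common integration site removes them. More troubling is that a rule about size will be drawn from pieces of one optimized design. Pressing hard on one property brings along others that nobody requested, and larger pieces contain more of them. The resulting rule may hold only for that material.

The likely passengers here are short cytosine-rich motifs, which avoidance of pairing can enrich and which are reported to repress initiation. Trimming also changes the sequence on which ribosomes load. A series with both features can span something like eightfold, whereas about twofold is a better guess with both controlled, although that figure rests on one reporter. Motifs probably explain some of the excess. Colleagues using other leaders could thus get far less attenuation than your table promises.

For a table that reflects length, keep the motifs from accumulating, and plan for the narrower range:

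1. Fix the first 45 nucleotides and the start context, and vary only the sequence between them.
2. Exclude the repressive motifs during optimization, including in ends and junctions. Lacking a list, disallow neighboring cytosines, an untested way of removing both candidates.
3. Check pairing over each whole mRNA, and list motif counts beside each length.
4. Confirm transcript starts and measure output. If it drops much more than twofold, rewrite suspect segments without changing their length before circulating the table.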